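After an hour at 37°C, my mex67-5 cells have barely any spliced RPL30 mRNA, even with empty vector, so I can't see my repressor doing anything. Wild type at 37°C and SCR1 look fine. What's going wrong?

Most likely the export block itself is removing your signal. Existing cytoplasmic RPL30 mRNA decays quickly and isn't replaced, while new transcripts stuck in the nucleus can be degraded by the nuclear exosome. An hour is several half-lives for this message. SCR1 is a stable Pol III transcript, so it shows that loading is fine but says little about mRNA.

These are the causes I'd consider, in order:

1. Retained RNA is being degraded. Use mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease, with both single mutants and wild type as controls. The rescue isn't universal, so check that spliced RPL30 recovers with empty vector, stays nuclear by FISH and drops with your repressor.
2. The block is too long. While you build that strain, shift for 10 to 20 minutes instead, adding an equal volume of 49°C medium to a 25°C culture so that it reaches 37°C immediately.
3. RPL30 transcription has shut down. Heat represses ribosomal protein genes transiently, and wild type recovers within the hour while the mutant may not. Try a milder shift, around 32 to 34°C, confirming the block by oligo(dT) FISH, or express an intron-containing RPL30 reporter from a promoter such as TDH3.
4. The RNA is there but poorly detected. Retained transcripts can be hyperadenylated and smear on a Northern. Treat with oligo(dT) and RNase H to collapse the band, or use random-primed RT-qPCR.

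To separate these, sample the empty-vector strains at 0, 10, 20, 30 and 60 minutes, measuring spliced RPL30, its pre-mRNA and PGK1 against SCR1. Include no-RT controls, since intron primers also amplify genomic DNA. Falling mRNA with sustained pre-mRNA points to decay, whereas loss of both could be reduced transcription or decay of both forms. If the mutant is already low at time zero, grow it at 23°C and check the strain.

Then test your repressor once old mRNA has largely cleared but the empty-vector signal is still comfortably measurable, perhaps an hour in the double mutant. Much of the early mRNA predates the block, so a constitutive repressor's effect will carry over. A five-minute 4-thiouracil pulse after the shift lets you isolate just the new RNA.

If there's no usable window, try Mex67 anchor-away, which avoids heat but not nuclear decay, so it may need rrp6Δ too. If you suspect splicing repression, measuring pre-mRNA and mRNA in wild type may answer your question without any block, though decay also affects their ratio.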